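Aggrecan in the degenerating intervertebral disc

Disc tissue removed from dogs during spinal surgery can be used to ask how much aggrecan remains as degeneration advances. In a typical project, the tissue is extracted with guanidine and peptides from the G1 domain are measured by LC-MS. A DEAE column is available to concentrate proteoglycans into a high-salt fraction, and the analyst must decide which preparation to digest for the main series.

The preparation must suit the domain being measured. For total extractable G1, digest the unfractionated extract. Proteolysis detaches G1 from the densely glycosylated region responsible for tight DEAE binding, so the high-salt fraction can miss much of it.

Purification increases a signal only if the target is recovered more efficiently than protein in general. At equal peptide loads, the gain is approximately f/p, with f the proportion of peptide-bearing molecules recovered and p the proportion of all protein recovered. In aneurysmal aorta, where proteoglycans are enriched roughly threefold, the balance is unfavourable for G1. Its signal falls while G3 tends to rise, and a single aggrecan value can obscure both.

Support for this pattern is limited, and discs require their own pilot because lightly cleaved material may still show G1 enrichment. Deglycosylate and trypsinise paired extracts and fractions identically, group intensities into 50-residue bins, and plot log2(fraction/extract) by domain. Use the high-salt fraction for questions about chain-bearing forms, reporting G1 and G3 individually, since G3 occurs on both fragments and whole molecules.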